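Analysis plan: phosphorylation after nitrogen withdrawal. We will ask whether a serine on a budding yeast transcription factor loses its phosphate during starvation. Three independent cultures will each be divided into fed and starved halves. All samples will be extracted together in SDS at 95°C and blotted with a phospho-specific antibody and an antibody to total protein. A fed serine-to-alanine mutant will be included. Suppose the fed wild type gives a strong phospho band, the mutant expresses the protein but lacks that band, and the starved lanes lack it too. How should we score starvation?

Read each starved lane against the fed control that was extracted beside it and run on the same membrane. That control tells us whether the procedure can reveal this phosphate.

A blank from a hot SDS extract can mislead when the site has never been detected in such an extract. Phosphoserine 97 of yeast Cdc34, for example, is invisible after cells are heated in SDS, even with fluoride and EDTA, yet gives a band after glass-bead lysis. If all our lanes were empty, we would compare the two extractions before interpreting any of them. Here, however, the fed cells give a strong band after the very same treatment, and the alanine mutant ties it to our serine. The extraction permits detection.

The analysis will therefore proceed as usual.

1. Harvest fed and starved cells with the same handling time, and keep the buffer volume per cell and the heating time constant.
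2. Load equal amounts of protein, placing each pair and the mutant on one gel.
3. Probe for the phosphorylated site and for the total transcription factor, using exposures within the linear range.
4. Subtract local background, then divide each phospho signal by the corresponding total signal.
5. Divide the starved ratio by the fed ratio for each culture, and show all three cultures separately. Where no band rises above background, report it as below the detection limit.
6. Inspect the total protein in every blank lane. If starvation removes the transcription factor itself, that lane says little about the fraction phosphorylated.

We will keep the hot SDS extraction. Where a starved lane contains as much transcription factor as its fed partner and lacks the phospho band, we will conclude that starvation lowered phosphorylation at this serine.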